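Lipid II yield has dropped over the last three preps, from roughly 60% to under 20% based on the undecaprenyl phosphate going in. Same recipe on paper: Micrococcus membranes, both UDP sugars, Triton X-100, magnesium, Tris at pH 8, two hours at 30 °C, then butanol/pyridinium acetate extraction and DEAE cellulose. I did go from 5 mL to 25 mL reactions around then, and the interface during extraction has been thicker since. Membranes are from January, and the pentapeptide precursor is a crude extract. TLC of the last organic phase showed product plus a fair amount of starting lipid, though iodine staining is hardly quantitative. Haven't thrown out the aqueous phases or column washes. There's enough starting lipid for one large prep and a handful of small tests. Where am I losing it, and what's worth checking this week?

My best bet is incomplete conversion, with a second loss into that thick interface. Leftover starting lipid points to the reaction, although it extracts more readily than lipid II, so the organic phase can exaggerate how much went unreacted. I'd suspect ageing membranes first, then weak or inhibitory precursor extract, then poorer mixing or lipid dispersal at 25 mL.

Start with what you've saved. Re-extract the aqueous phases and any interface twice with butanol/pyridinium acetate at pH 4.2, spin hard, and wash the extracts with water. Run TLC on equal proportions of these, the concentrated, desalted column washes and your product pool, using chloroform/methanol/water/ammonia at 88:48:10:1. Include standards, and use a phosphate assay on scraped spots for numbers, remembering that lipid II has two phosphates to the carrier's one. Product in the re-extract means extraction losses, while product in the washes suggests too much salt or load for the DEAE, calling for better water washing and a bigger bed.

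Meanwhile, run four 50 to 100 µL reactions with about 5 nmol of starting lipid each. Compare the current recipe, fresh membranes, three times the precursor, and a different or purified precursor batch. If fresh membranes aren't available, double the old ones. Whichever change restores conversion identifies the weak ingredient, and if extra extract makes things worse, desalt it. If the unchanged recipe works well, scale is the culprit, so dissolve the dried lipid fully in the Triton first, prewarm the mixture and stir throughout.

Hold the large prep until a small test converts well, then run it as five parallel 5 mL reactions with those same ingredients. Check a sample by TLC at two hours, and if much starting lipid remains, add more membranes and UDP sugars for another hour or two. Extract each interface twice and work promptly, because lipid II degrades in acid. For the same reason, process those saved phases today, as a blank result from old ones won't rule out extraction losses.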